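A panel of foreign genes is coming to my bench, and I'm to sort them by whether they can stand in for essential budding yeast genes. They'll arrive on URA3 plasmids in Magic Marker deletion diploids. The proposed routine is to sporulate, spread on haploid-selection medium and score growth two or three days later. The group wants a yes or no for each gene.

If we only wanted a few working replacements, plating would do. A trustworthy "no" takes more. For some gene sets, these plates can leave about a third of rescues undetected, including weak ones and those by the native gene. Since labs don't all get the same outcome, I need my own comparison.

I'll choose a few negatives and plate them with empty-vector and native-gene controls, trying heavier plating and extra days too. Alongside, I'll dissect ordinary heterozygotes carrying the same plasmids onto rich medium and leave them about a week.

I mustn't insist on four healthy spores. A third survivor or a tiny colony is a rescue if it resists G418 and cannot grow on 5-FOA. For a "no", I need at most two survivors per empty-vector tetrad, rescue by the native gene, and plenty of wild-type spores carrying the construct with no deletion spore rescued.

If some plating condition matches the tetrads and passes the native controls, I'll use it and dissect the important negatives. Otherwise, every negative goes to the dissection microscope.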